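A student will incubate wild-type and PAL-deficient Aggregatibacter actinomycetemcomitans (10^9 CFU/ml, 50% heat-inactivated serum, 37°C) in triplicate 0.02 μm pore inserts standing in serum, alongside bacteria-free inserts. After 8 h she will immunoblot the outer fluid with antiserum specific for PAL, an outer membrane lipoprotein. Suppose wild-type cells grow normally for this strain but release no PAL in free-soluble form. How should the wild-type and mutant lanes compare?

The wild-type and mutant lanes should look alike, with no PAL band in either. Both should resemble the outer fluid from the bacteria-free inserts, and any background from serum proteins should appear in all three.

The blot samples only material that has crossed the insert membrane. The mutant has no PAL to release. The wild type has plenty, but it is anchored in the outer membrane by its lipid tail and associated with peptidoglycan, and the cells are far too large to pass through 0.02 μm pores. With no free-soluble PAL released, the protein stays inside the insert.

This species does shed outer membrane vesicles, which can carry PAL, so could those give a wild-type band anyway? They would have to pass through 20 nm pores in sufficient numbers to register on a blot. The vesicles are typically several tens to a couple of hundred nanometres across, and even the smallest are about as wide as the pores, where diffusion is severely hindered. The inserts simply stand in serum, with no applied pressure to squeeze vesicles through. Any passage over 8 hours should therefore be negligible. Vesicles would be a real concern with a 0.2 μm membrane, but these pores are ten times narrower.

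The wild type's PAL, whether on cells or on vesicles, remains in the inner compartment, leaving the outer fluid negative for both strains.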